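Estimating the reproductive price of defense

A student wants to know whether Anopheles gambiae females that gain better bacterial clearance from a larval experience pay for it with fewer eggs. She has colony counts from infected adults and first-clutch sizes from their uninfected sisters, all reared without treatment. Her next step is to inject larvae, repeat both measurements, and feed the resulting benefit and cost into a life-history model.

The price of protection can be estimated only with a treatment that protects. Heat-killed E. coli looks ideal because it leaves no infection behind, yet it tends to leave adult clearance unchanged. Normal clutches would then be misread as showing that defense is free. Use live E. coli, which should roughly halve female loads or better, and establish that benefit first.

1. Bring an overnight culture of a tetracycline-sensitive laboratory strain, grown in LB at 37°C, to an OD600 of about 5. Deliver 69 nL, freshly loaded, into the mesothorax of each early fourth instar.
2. Plate the suspension and adjust toward 34,000 colony-forming units per larva. Multiply colonies by the dilution factor and by the ratio of injected to plated volume.
3. Rear four more groups: untreated, sterile LB, killed culture (95°C, 10 minutes), and 1 µm carboxylate-modified beads (0.2% solids in PBS).
4. Five days after emergence, give some adults a comparable dose of tetracycline-resistant E. coli. Plate individual homogenates on tetracycline 24 hours later.
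5. Divide unchallenged siblings among egg counts, hemocyte counts and drug-free plating for leftover bacteria.
6. Complete at least three independent trials, with ten or more females per group for clearance. If males are included, replicate them equally and fit treatment, sex and their interaction.
7. Calculate each group's change in load and clutch size relative to the LB group.

The bead group matters because undegradable beads can protect without infecting. Egg losses shared by the bead and live groups point toward a cost of sustained stimulation, while losses confined to the live group point toward infection itself. That the stimulus must persist remains a thinly tested explanation, which the killed and bead groups let you check.

Label the trait transstadial immune activation if bacteria remain or hemocytes stay high. Do not enter clearance into the model as a survival gain, since females may live no longer and can be more susceptible to rodent malaria.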